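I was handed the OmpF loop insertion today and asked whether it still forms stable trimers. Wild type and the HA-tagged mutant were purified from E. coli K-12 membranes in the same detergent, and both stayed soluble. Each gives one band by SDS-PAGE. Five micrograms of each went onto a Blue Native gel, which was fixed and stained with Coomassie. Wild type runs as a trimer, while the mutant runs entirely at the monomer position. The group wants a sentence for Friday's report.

I would distrust a missing trimer on an immunoblot, where antiserum and anti-tag antibody can both overlook an assembled channel. That would call for both probes and a functional test. Here, though, purified protein was stained directly, so detection does not depend on epitopes, and any substantial trimer population would show. I can compare the lanes as usual, with no extra blots. I will write that the purified mutant runs as a monomer, indicating impaired trimer formation or stability under these detergent and gel conditions.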